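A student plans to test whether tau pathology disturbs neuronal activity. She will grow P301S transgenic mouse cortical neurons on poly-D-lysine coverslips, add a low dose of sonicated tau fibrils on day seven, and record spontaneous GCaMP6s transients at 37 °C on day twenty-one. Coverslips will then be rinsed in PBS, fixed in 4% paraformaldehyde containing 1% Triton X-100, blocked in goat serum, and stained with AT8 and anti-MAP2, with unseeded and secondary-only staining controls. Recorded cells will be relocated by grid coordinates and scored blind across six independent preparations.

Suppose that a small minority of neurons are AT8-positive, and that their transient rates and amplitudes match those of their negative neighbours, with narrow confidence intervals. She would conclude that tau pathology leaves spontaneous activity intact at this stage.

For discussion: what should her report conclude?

Her conclusion depends on what an AT8-negative neighbour actually represents. Comparing cells on one coverslip usefully matches medium, temperature and preparation, but it tests tau pathology only if the negative cells lack that pathology.

Several worries can be set aside. Having few positive neurons is expected after low-dose seeding, and narrow intervals across six preparations argue against inadequate precision. GCaMP6s blurs rapid firing, but it suits a claim about calcium transient rates and amplitudes. Grid coordinates and MAP2 should allow cells to be relocated even if GCaMP fluorescence is lost during processing.

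The fixation is more consequential. With 1% Triton present in the paraformaldehyde, membranes dissolve while crosslinking is still incomplete, so much of the soluble tau washes out and insoluble aggregates remain. That is a good way to see inclusions, but a neuron rich in soluble phosphorylated or oligomeric tau during recording could then score as negative. These neighbours come from the same P301S tissue and were exposed to the same seeds, so this is quite plausible, though evidence from different labs is mixed on whether extraction conceals seed-induced AT8 staining in such cells. If soluble tau disturbs activity, both groups could be equally impaired and match very precisely. Their shared synaptic network could further equalise transient rates.

The controls do not resolve this. Secondary-only staining measures antibody background, while the unseeded coverslips undergo the same extraction and, as staining controls, provide no baseline for normal activity.

I would change the conclusion to say that, at day twenty-one in seeded P301S cultures, neurons with detergent-resistant AT8-positive tau had spontaneous calcium transient rates and amplitudes similar to those of neighbours without detectable inclusions. The report should state that effects of soluble tau, or disturbances across the whole culture, remain untested. I am confident that the broader claim risks false reassurance, although these data cannot tell her whether any such disturbance exists.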